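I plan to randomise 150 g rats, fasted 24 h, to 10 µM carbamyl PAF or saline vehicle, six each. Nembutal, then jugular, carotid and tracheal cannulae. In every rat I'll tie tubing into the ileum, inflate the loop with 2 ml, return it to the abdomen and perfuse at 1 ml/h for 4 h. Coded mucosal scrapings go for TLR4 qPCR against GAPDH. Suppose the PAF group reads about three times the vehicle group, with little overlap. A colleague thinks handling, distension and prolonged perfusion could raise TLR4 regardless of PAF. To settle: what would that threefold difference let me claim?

Let's put the two arms side by side. Both get the same surgery, 2 ml of distension and 4 ml of perfusate. Those could well raise TLR4, but that rise is already in the vehicle value. To create a threefold gap with little overlap, handling would have to be consistently harsher in the PAF rats, which is unlikely with randomisation and fixed volumes. It could still prime the tissue to respond.

Next we can check the dose. Assuming PAF is in both fill and perfusate, 6 ml supplies 60 nmol, roughly 200 µg/kg. The analogue resists hydrolysis and is replenished, so it should not run out, and four hours is ample for transcription. That amount could also injure mucosa or recruit leukocytes, changing what we scrape. However, if incoming cells supplied roughly 5% of the RNA, they would need about forty times the resident TLR4 level to explain the whole rise. They may contribute, so we should avoid naming the responding cell.

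We can claim that luminal carbamyl PAF raises ileal mucosal TLR4 mRNA about threefold relative to GAPDH, compared with vehicle, at four hours in this surgical preparation. Your colleague's mechanism does not explain that difference. Protein levels, direct epithelial action and the response of undisturbed bowel remain separate questions.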